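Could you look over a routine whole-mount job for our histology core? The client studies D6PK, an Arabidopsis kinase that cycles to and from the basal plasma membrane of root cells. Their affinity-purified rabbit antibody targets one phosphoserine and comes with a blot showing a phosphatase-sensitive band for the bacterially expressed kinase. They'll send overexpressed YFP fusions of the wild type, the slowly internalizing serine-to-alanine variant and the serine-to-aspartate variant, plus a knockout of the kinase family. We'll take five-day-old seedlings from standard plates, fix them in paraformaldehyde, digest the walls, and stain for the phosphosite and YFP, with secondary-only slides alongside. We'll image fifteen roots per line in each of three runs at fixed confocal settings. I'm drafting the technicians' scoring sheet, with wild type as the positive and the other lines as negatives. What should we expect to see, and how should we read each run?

The wild type may not be positive, even with a good antibody. The blot shows recognition of abundant, denatured kinase from bacteria, where it can autophosphorylate without plant phosphatases opposing it. In roots, only a small fraction may carry that phosphate. The slow internalization of the alanine variant also hints that phosphorylation promotes departure from the membrane, so the stainable form could be short-lived precisely where you will look. Overexpression helps, but I think bright basal YFP with little or no phosphosite signal is a real possibility.

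The negatives are not equivalent either. The alanine variant is the most informative because it retains the overexpressed protein, probably with more at the membrane, while lacking the site. Staining there could reflect phosphate-independent binding or endogenous kinase. Aspartate may or may not be recognized, so that line cannot pass or fail a run. The knockout reveals unrelated binding, but a signal above it could simply reflect antibody binding to abundant unphosphorylated kinase.

Poor digestion or antibody penetration should show up in the anti-YFP stain, and the secondary-only slides cover detection background. Neither tells you whether any phosphorylated kinase was present at fixation, and more roots would not resolve that.

I would list untreated wild type as the test sample, record the aspartate line descriptively, and accept runs on good YFP staining with low secondary-only background. As a candidate positive, add wild-type seedlings treated before fixation with a phosphatase inhibitor, say 1 µM calyculin A for 30 minutes, beside identically treated alanine seedlings. Have technicians score phosphosite signal relative to YFP, both at the membrane and inside cells. Wild-type signal above the matching alanine line and the knockout supports site-specific staining, and signal only after treatment suggests rapid dephosphorylation. If both wild-type samples are blank, the sheet should read “not detected, antibody unvalidated in tissue.”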